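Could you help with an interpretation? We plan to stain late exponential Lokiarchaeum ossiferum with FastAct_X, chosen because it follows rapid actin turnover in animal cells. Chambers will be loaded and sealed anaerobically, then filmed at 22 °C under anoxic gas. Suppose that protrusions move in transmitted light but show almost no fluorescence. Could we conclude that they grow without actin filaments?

Oxygen damage would be most people's first concern, but your anaerobic handling covers that. My concern is that the probe earned its reputation on a different form of the protein. Binding depends on a small patch of the target, and a variant with an altered patch can be plentiful yet invisible. On Western blots, enzymatically stripping a protein's sugars can erase an antibody's signal while the protein remains, possibly because the enzyme also changes an amino acid where the antibody binds.

Your variant is archaeal actin, and reading darkness as absence would have you seeking another motor for structures that do contain actin. FastAct_X barely stains this species, and SiR-actin does no better. Weak affinity is the likely reason, although poor uptake hasn't been excluded.

The original SPY650-FastAct, despite being a close relative, labels both cell bodies and moving protrusions. Dilute it 1:1,000 into the culture, wait at least three hours, and excite at 640 nm. Use those movies to establish where actin lies. On limited evidence the stain roughly halves protrusion growth speed, so take any native rates from unstained cells filmed by phase contrast.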